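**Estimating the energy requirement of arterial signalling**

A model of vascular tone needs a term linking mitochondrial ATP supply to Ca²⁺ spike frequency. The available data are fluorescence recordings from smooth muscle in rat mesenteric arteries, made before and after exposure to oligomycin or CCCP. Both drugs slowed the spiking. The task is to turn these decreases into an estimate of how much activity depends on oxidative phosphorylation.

First repeat both treatments and vehicle with and without the mitochondrial antioxidant MitoTEMPO (10 µM), measuring total reactive oxygen species (ROS) alongside. Oligomycin can suppress spiking by raising ROS, mimicking CCCP by another route, so the raw decreases may inflate your ATP term. Calculate inhibition as 1 − after/before and compare it between antioxidant conditions. Relief of oligomycin's effect alone indicates an oxidative contribution, with CCCP probably acting through depolarization. Assign the remainder to ATP only after confirming that ROS stayed down and ATP fell. Findings differ between laboratories, so establish the rescue in your own arteries.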